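Does blocking a protein's destruction reveal where it normally ends up? Bafilomycin stops digestion in lysosomes, but the pump it inhibits also acidifies the Golgi. After long treatment, a lysosome-bound protein can collect in the Golgi, probably because its exit stalls, and delivery is underestimated. A drug meant to stop disposal can also change supply.

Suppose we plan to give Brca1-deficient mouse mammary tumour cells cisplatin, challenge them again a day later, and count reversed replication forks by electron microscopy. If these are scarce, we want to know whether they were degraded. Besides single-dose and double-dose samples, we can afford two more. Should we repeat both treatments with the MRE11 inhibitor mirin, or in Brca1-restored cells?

The first option also assumes that blocking disposal leaves supply alone, which is unsafe when the target serves two connected processes. Like the pump, MRE11 has a second workplace: the gaps left when forks reprime past damage instead of reversing. In pre-dosed human cells, mirin reduces detectable gaps and may steer forks toward reversal. Whereas bafilomycin seems to cut supply, mirin could raise it, making forks that seldom reversed appear to have reversed and been destroyed. In mouse cells this is a suspicion to check.

Choose the restored cells, because mirin rescue can occur under either explanation. Their reversed forks are protected without a drug, so a fall after pre-dosing points to reduced formation. Score internal daughter-arm gaps in all four samples, and measure degradation separately with DNA fibers, using the single dose as the intended positive control. Shortened tracts that mirin restores would support degradation. Intact tracts, extra gaps and less reversal in the restored cells would support suppressed formation.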